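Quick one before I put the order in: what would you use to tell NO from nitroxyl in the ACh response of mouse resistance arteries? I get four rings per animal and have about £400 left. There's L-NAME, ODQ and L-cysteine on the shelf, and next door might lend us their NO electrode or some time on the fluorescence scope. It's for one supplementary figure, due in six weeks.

I'd buy hydroxocobalamin to scavenge NO and pair it with your L-cysteine for nitroxyl. Run the four rings as control, hydroxocobalamin (100 µM, 15 minutes, protected from light), fresh cysteine (3 mM, 3 minutes) and both, with matched preconstriction in about six mice. Follow with L-NAME (100 µM) plus ODQ (10 µM) on the control ring. Include 26 µM EDTA in the Krebs, as cysteine may miss nitroxyl without it.

Spend the remainder on indomethacin (10 µM), apamin (100 nM) and TRAM-34 (1 µM) for all baths, since prostanoids and endothelial hyperpolarisation can mask both mediators. If money runs short, 30 mM potassium can replace the channel blockers, though it also hides nitroxyl's potassium channel effects.

Skip the electrode and scope, as validating either could consume your six weeks. Report any extra inhibition (rightward shift or lower maximum) by cysteine on top of hydroxocobalamin as consistent with nitroxyl. Before trusting a negative result, check that cysteine inhibits the nitroxyl donor Angeli's salt.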